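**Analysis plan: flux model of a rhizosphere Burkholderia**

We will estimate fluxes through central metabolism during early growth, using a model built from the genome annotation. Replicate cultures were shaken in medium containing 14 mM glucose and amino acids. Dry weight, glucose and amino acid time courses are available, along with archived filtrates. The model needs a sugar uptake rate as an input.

We will first quantify gluconate and any 2-ketogluconate in the filtrates, whether or not the model contains glucose dehydrogenase. Cultures lacking that annotation can still leave most of their glucose outside as gluconate, so glucose loss could force carbon through the model that never entered metabolism.

We will sum glucose and both products in mM. The fall in this sum over each interval, divided by duration and mean dry biomass concentration, will constrain net sugar uptake in mmol/g/h. Where filtrates are missing, glucose loss will supply only an upper bound.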